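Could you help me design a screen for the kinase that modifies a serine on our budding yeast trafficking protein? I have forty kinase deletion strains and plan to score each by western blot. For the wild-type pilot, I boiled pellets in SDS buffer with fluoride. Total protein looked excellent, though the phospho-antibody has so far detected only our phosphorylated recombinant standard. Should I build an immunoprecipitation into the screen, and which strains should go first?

Start with wild type, because the screen needs a band to lose. Boiling cells in SDS can erase a phospho-signal despite fluoride while sparing total protein, and immunoprecipitation may inherit that loss. Your standard bypassed extraction, so it cannot warn you.

Freeze two pellets from one culture. Boil one as before. Break the other with glass beads in cold Triton buffer containing phosphatase and protease inhibitors, and load it unheated. Compare phospho-to-total ratios on one gel. Evidence for this loss is limited, so let that comparison choose your screening protocol.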